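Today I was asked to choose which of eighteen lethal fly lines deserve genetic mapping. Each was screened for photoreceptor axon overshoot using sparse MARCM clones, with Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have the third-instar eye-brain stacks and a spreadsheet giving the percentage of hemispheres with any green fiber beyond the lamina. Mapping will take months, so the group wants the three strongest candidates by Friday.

A shortlist taken straight from that spreadsheet could send us mapping lines with normal targeting. Bolwig's nerve should be GFP-positive even with Tub-Gal80 present, and it normally continues past the lamina. Any intact hemisphere could qualify as a hit, including one without clones. The ranking might mostly reward careful dissection.

I need to rescore before choosing. In each image I'll set aside this larval nerve, recognizing it as the bundle that traverses the disc, has no somata there and follows the stalk to the larval optic neuropil. I'll accept only fibers connected to labeled disc cells, so clone-free samples must come out at zero.

Next I need cell identities, since R8 belongs beyond the lamina. That may require fresh Senseless staining. Then I'll rank lines by the fraction of traced R1-R6 axons that overshoot, against wild-type clones handled identically.

Support for the nerve's escape from repression is only qualitative, so I'll also dissect full-genotype siblings that never had a heat shock. One green bundle per side would confirm it here.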